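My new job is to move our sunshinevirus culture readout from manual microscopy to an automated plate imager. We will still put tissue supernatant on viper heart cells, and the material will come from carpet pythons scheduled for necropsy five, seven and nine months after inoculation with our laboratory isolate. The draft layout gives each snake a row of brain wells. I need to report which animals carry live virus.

Before adjusting the imager, I need to fix what goes into the wells. The host, timing and culture method are those in which brain yields no virus, despite having the most consistent lesions. A better camera cannot record growth that never occurs, so those rows would make infected snakes look negative.

I will give the rows to liver and kidney, which often yield virus in inoculated pythons. Pooling them is acceptable if space is tight.

They will still miss some animals, so I also want weekly oral-cloacal swabs, each in 3 mL of sterile phosphate-buffered saline. I will pick high-load samples by quantitative PCR and filter them at 0.45 µm against contamination. Swabs like these yield virus during roughly the first eight months, which means the last group needs sampling well before necropsy.

The software should label a blank well "no virus recovered", since it cannot rule out infection. I will save brain for histology, PCR and viral staining, and redraw the plate today.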